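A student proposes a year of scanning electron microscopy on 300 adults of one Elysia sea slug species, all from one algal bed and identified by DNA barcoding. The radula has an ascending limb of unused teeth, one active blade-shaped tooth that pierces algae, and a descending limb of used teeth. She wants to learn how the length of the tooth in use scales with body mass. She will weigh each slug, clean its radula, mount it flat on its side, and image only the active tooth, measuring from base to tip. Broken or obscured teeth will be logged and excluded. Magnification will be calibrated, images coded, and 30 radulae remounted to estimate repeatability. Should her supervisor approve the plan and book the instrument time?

The question is whether anything besides size separates her large slugs from her small ones and could alter the measured tooth. Species and locality are the first candidates, but barcoding and a single collection bed largely remove them. I know that diet can affect tooth form in some Elysia, although nothing here suggests different diets. If slugs change food as they grow within this bed, that is part of the natural relationship she wants to describe.

The active tooth was made before it came into use, so it may reflect an earlier body size. That would matter if she were asking what size of tooth a slug of a given mass manufactures. She is asking what size it uses, and the active tooth answers that directly. Measuring both limbs would add a great deal of work for a different question. Wear falls away for a similar reason, since a slightly worn tooth is still the tool the animal has.

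Preparation could treat sizes unequally if small radulae tilt more and their teeth appear shorter. However, a blade mounted flat on its side presents its length in the image plane, and remounting 30 radulae tests the variation that mounting introduces. Calibration covers the use of different magnifications, while coding keeps knowledge of body mass from influencing where she places the endpoints. Small teeth might also be lost or obscured more often, but every slug is weighed first and exclusions are logged, so her records will already reveal that pattern.

Finally, wet mass varies with water, food and eggs, and noise in mass can flatten a scaling slope. This would be serious if the adults were all nearly the same size. From general knowledge, adult Elysia commonly vary severalfold in mass, which should comfortably exceed those fluctuations, and 300 animals should cover that range well.

I am fairly confident that none of these possibilities undermines the study. The measurement matches the question, and the relevant checks are already included. Her supervisor should approve the plan as written and book the instrument time.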